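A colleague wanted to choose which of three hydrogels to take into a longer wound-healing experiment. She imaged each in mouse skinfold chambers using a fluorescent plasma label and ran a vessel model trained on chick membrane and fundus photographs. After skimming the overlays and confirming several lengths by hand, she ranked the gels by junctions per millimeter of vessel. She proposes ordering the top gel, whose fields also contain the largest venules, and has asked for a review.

The order should wait, because only the denominator of this ranking has been checked. Such a model can render a thick venule as a web of short segments and count one fork repeatedly. Junctions multiply while length barely moves and the overlay looks convincing at normal size. The winning gel may simply have the widest vessels.

She should take the widest-vessel regions from every gel, with a fine-vessel region for comparison. One rater who has not seen the overlays should mark junctions under a fixed rule about capillaries. She should then enlarge the tracing along each venule, treating loops, parallel tracks and cross-links within the lumen as false. Those junctions should be tallied separately from duplicates, artifacts and misses.

Next she should calculate automated/manual on matching regions for each gel. Similar ratios may preserve the ranking. If false junctions are frequent or favor one gel, she should rank again using manual counts or a retrained, rechecked model. Overcounting can approach tenfold, but the evidence is too sparse to supply a correction factor.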